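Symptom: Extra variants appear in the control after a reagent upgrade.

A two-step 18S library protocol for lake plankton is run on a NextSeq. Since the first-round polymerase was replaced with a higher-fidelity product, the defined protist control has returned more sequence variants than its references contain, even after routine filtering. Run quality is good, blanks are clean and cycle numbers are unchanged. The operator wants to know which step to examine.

Likely cause: The new enzyme may make more chimeras, formed when incomplete products prime on related templates. Fidelity ratings cover only misincorporation. Denoising corrects most of that, but many chimeras survive filtering.

Check: Amplify the control with both enzymes. Build all two-parent chimeras from its references, then find the percentage of unfiltered reads matching one at least three bases better than any reference. Your caller's removal rate cannot substitute, because it may reflect poor detection.

Remedy: Keep the enzyme forming fewer chimeras, provided yield and denoised errors are acceptable, and minimise cycling.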